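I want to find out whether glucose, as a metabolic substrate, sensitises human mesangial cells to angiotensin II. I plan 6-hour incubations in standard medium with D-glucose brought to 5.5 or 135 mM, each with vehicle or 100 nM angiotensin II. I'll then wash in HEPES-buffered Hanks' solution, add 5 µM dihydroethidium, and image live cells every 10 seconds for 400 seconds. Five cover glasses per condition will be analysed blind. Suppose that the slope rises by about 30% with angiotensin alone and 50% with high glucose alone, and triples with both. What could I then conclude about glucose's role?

I first check whether there is an interaction to explain. Separate rises of 30% and 50% predict about 1.8 times baseline if additive, or 1.95 if multiplicative, so tripling exceeds both. Angiotensin doubles the slope after high glucose, compared with a 30% rise normally.

But 135 mM glucose is an enormous dose. It adds about 130 mOsm per litre, taking the medium from roughly 290 to 420, a rise of about 45%. A conventional 25 mM treatment adds only about 20. Hypertonicity on this scale can shrink cells, activate stress kinases and increase oxidant production, so it could plausibly account for the whole sensitisation. Meanwhile, glucose phosphorylation should saturate far below 135 mM, so much of the extra sugar adds osmotic stress without a matching increase in metabolism.

I also notice the wash. Cells that have adapted for six hours will abruptly meet ordinary Hanks' solution and swell just as imaging starts. That could change both oxidant production and dye signal, and the low-glucose cells receive no such shock.

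I could therefore conclude only that exposure to this high-glucose, hyperosmotic medium enhances angiotensin-stimulated dihydroethidium oxidation. Whether glucose acts as a metabolic substrate cannot be decided from these groups. I would add 5.5 mM D-glucose plus 129.5 mM L-glucose or mannitol, with and without angiotensin, maintain each group's osmolarity through imaging, and also test 25 mM D-glucose with its own osmotic match. Sensitisation by D-glucose beyond its matched control would support a metabolic role, whereas equal sensitisation would point to osmolarity.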